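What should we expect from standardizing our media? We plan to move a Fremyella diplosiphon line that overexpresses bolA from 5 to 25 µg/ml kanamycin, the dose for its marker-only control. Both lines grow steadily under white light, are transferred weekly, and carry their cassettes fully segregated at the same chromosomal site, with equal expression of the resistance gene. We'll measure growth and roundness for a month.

Giving a control's antibiotic dose to a strain that overproduces a shape regulator can go badly. When bolA is strongly expressed from a replicating plasmid, wild-type cells sustain only about 3.5 µg/ml, compared with 50 for the empty vector. The probable reason is that harder selection favors cells with more plasmids, and hence a lethal amount of protein.

That explanation requires a gene whose copy number selection can push upward. Yours is already on every copy of the chromosome, so there is no independently replicating construct to accumulate and no unmodified chromosome left to replace. The drug simply tests resistance, and your control shows that this level of resistance is enough.

Expect growth and roundness to remain much as they are. Move the line to 25 µg/ml and take your measurements on the normal schedule.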